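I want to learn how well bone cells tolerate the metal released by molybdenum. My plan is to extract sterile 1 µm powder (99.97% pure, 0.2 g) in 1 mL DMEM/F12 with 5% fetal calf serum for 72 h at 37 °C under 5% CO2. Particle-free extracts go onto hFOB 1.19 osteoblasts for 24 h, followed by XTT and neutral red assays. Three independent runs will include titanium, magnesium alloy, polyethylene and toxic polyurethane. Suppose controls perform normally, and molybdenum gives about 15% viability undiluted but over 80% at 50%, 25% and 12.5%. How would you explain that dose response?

I see a cliff between undiluted and half-strength extract. That could be a threshold for molybdate toxicity, but dilution with fresh medium also restores buffer, so I need to ask what else the extraction changes.

Molybdenum oxidises to molybdate, releasing about two protons per atom, and its existing surface oxide also dissolves to give acid. At 1 µm, 0.2 g presents roughly 1,000 cm² to just 1 mL of medium. That millilitre holds roughly 15–30 µmol of bicarbonate, perhaps with some HEPES. Dissolving only 1–2 mg, at most 1% of the powder, would use up most or all of this buffer. Oxygen supply will limit corrosion, but that much over 72 hours is quite plausible. The dissolved molybdenum would then be roughly 10–20 mM, which could contribute to injury, although molybdate is comparatively well tolerated.

Would my controls cancel the acid effect? Titanium and polyethylene leave the pH alone, magnesium raises it, and polyurethane only shows that the cells respond to a toxicant. None matches an acidified extract. Low pH can also depress neutral red uptake and XTT reduction, so their agreement would not identify the cause.

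My likeliest explanation is therefore that the undiluted extract has exhausted its buffer and injures the cells through acidity, while an equal volume of fresh medium restores a tolerable pH. I would not report this as a toxicity threshold for dissolved molybdenum. I would measure each dilution's pH after equilibration in 5% CO2, and its molybdenum by ICP. Then I would compare the original extract with neutralised extract, molybdenum-free medium at the same pH, and sodium molybdate at matched concentration and osmolality. Rescue by neutralisation, with injury in the acidified medium, would confirm acidity, while toxicity from neutral molybdate would show the metal's own share.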